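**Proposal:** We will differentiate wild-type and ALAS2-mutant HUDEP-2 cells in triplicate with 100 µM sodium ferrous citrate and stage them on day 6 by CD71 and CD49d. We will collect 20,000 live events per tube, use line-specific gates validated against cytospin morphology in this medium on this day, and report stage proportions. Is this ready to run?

**Review:** I paused over two readouts exposed to one perturbation, since a common bias can pass for confirmation. In videos of poisoned airway tissue, beat frequency and moving area can both suggest working cilia, possibly because both register drifting debris. Likewise, both of your markers can fall in heme-deficient cells that are actually less mature.

That error depends on borrowing a calibration from normal cells. Yours belongs to each line under these exact conditions, and it rests on morphology, which does not depend on either surface protein. The independent evidence is therefore already in your gates. Run the triplicates as written and report the stage proportions.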